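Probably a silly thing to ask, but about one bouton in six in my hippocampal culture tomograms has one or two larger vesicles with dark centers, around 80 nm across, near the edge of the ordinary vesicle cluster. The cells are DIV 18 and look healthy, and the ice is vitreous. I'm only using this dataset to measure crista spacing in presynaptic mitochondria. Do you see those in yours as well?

I don't have tomograms of my own, but those sound like dense-core vesicles, which are a normal feature of hippocampal boutons. They carry cargo such as neuropeptides and BDNF, and the packed protein makes their centers dark. A diameter around 80 nm, a position at the edge of the cluster, and one or two in a minority of boutons are all typical at DIV 18.

Keep those boutons in your dataset, since the vesicles give you no reason to doubt the mitochondria. For crista spacing, these things matter more:

- Measure perpendicular to the membranes in 3D, because oblique slices exaggerate spacing. Stick to one definition, such as center to center between neighboring cristae.
- Use cristae whose membranes are clearly resolved edge on. The missing wedge blurs those lying nearly parallel to the grid, so apply the same visibility rule throughout.
- Average within each mitochondrion and record which culture it came from, so that one large mitochondrion or one good preparation doesn't dominate.

It is also worth noting the local sample thickness as you go, since boutons can flatten in very thin ice. A quick plot of spacing against thickness will show whether that affects your numbers. If one of the vesicles appears in a figure, just label it as a dense-core vesicle.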